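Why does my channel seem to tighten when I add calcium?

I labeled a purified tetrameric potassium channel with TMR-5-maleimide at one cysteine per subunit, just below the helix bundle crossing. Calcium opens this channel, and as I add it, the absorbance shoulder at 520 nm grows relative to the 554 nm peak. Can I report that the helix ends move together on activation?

That report could get the motion backward. This dye has almost no linker, so a rigid bundle may prevent face-to-face stacking that an open, looser bundle allows. The evidence is limited, so calibrate the shoulder against known states and use it only as a state marker.

For direction, measure anisotropy, r = (IVV − G·IVH)/(IVV + 2G·IVH), with G = IHV/IHH, at 0.05 and 0.5 dye per subunit. Transfer between nearby dyes lowers r. If calcium raises r only with heavy labeling, and lifetimes stay constant across samples and conditions, the ends are separating.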